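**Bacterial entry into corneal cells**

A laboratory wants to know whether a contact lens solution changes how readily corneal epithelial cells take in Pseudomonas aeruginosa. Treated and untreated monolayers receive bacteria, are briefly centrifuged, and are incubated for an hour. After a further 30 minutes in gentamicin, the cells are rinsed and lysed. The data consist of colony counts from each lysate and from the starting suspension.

Internalized bacteria can be so small a share of the inoculum that rare survivors outside the cells outnumber them. If 0.01% enter and 0.1% escape the antibiotic, background before rinsing is ten times the signal, and adherent survivors stay behind.

The dose must therefore be set by complete killing. Bordetella bronchiseptica can require about 1 mg/mL in 30 minutes, tenfold the customary enteric dose. That value has narrow support and may not transfer to Pseudomonas.

Incubate the entire inoculum in cell-free assay medium with 0.25, 0.5, 1 and 2 mg/mL gentamicin for 30 minutes at 37 °C. Wash away the drug, plate each sample whole, and adopt the lowest concentration that consistently yields nothing. Input multiplied by the surviving fraction must lie far below the smallest experimental count.

With cytotoxic isolates, omit centrifugation, which hastens membrane damage and lets gentamicin inside. If lactate dehydrogenase release before lysis exceeds that of uninfected cells, use fewer bacteria or a shorter infection. Because concentrated drug might also reach bacteria in intact cells, confirm differences by inside/outside staining.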